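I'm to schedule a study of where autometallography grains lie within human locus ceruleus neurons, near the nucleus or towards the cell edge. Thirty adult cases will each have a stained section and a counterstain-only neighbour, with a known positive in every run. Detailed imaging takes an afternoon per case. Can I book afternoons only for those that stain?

Most people would worry about mistaking neuromelanin for grains, but the counterstain-only sections give me that comparison.

What catches my eye is that a chemically selective test will choose my cases. Such a filter drops anything in an unrecognised form, which matters when the answer is a total. This stain develops only reactive inorganic deposits, and negative cases often show metal on laser ablation maps, probably in other compounds. A survey of who carries metal would come out low.

But I'm measuring the positions of grains. A donor may well have plenty of unstainable silver and still offer no grain to locate, so finding that silver couldn't change a single measurement.

I'll stain all thirty and image the positives. Taking 60% as a rough guide for adults, I'll pencil in eighteen afternoons and adjust once the slides are read.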